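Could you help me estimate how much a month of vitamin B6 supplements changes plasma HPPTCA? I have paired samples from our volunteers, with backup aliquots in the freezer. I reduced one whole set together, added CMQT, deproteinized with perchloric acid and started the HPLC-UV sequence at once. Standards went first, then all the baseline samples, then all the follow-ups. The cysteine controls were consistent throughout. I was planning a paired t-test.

Rerun the samples before testing, because this sequence could manufacture a supplement effect. HPPTCA starts reacting with unused CMQT only after acidification, and its response rises for roughly five hours at room temperature. Your follow-ups had longer to develop than your baselines, and your standards had the least time, which pushes the calculated concentrations upward. Cysteine finishes reacting in minutes, so those controls cannot reveal this.

Process the backups with fresh plasma standards as before, but once the perchloric acid is in, **wait five hours at room temperature**. Avoid ice, neutralization and any step that strips out CMQT. Centrifuge, then inject each volunteer's pair side by side in random order. You have at least 48 hours of stable signal. Because only one laboratory's experience supports these times, first track a spare extract hourly and on the next day.

Then calculate follow-up minus baseline for each person, and report the mean difference with its confidence interval and your paired test. A single correction factor cannot rescue the old run, since the vials were at different stages of reaction.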